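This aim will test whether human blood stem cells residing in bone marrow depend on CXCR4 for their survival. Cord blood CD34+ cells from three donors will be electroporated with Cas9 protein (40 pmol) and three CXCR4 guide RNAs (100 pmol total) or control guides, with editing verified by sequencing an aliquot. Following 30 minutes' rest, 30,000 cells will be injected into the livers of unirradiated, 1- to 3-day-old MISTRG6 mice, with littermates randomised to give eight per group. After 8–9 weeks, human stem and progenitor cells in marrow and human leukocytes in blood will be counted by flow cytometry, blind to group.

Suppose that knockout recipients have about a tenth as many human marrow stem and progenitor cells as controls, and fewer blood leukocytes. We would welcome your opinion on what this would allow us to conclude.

I need to trace what a cell must do before it can be counted. It has to leave the liver, reach the marrow, stay there, survive and produce progeny. CXCR4 is disrupted from the outset, and its response to CXCL12 is central to marrow homing and retention.

Could that alone explain a tenfold deficit? I think it readily could. Residual receptor may allow some early homing, but it turns over quickly, while colonisation from the neonatal liver continues over days or longer. Cells that never settled would give the same low marrow count as cells that settled and died. Fewer blood leukocytes would follow in either case, and neither control guides nor sequencing separates these explanations.

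I would conclude that CXCR4 is needed for efficient establishment or maintenance of human blood formation after this transplant. The result would not show that resident stem cells need it to survive. To test that, I would let cells engraft first, then induce CXCR4 deletion and follow stem cell numbers and apoptosis in marrow, also checking blood and spleen for cells that have simply left. Injecting directly into bone would bypass homing, but would still confound retention with survival.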